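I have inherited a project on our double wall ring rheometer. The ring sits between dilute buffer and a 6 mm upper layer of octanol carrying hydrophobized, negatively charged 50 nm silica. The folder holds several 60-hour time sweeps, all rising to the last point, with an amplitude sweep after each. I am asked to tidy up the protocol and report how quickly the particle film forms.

The natural first move is to presaturate the liquids and trust whatever rise remains. But water in octanol appears to weaken the repulsion between particles, so I could be making them aggregate from the start. The interface is probably negative and may repel this silica, yet aggregates can still pile up on it, and the ring will feel that pile as it would a film. A small Stokes velocity for single particles is no comfort, since aggregates fall much faster.

My priority is therefore to learn how settling depends on water. I will stand the dispersion in dry, partly wet and saturated octanol, and in dry octanol over buffer, following haze and supernatant concentration for 60 hours. I need 6 mm of oil in vessels of the trough's material, because plastic tubes may hide settling seen elsewhere.

Next I will convert the loss to monolayers with N ≈ ΔcH/(0.6ρd), where Δc is the mass concentration lost, H the oil depth, ρ the particle density and d the diameter. Taking 2,000 kg/m³ for my silica, losing just 0.01 kg/m³ deposits a monolayer.

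If water promotes settling, I will start with dried oil and interpret only the period before appreciable deposition. Amplitude sweeps taken on sediment will not be reported as film properties.

For independent evidence, I will measure pendant drop tension against a particle-free blank at several pH values, ideally with positive silica as a control. A decrease supports adsorption once I exclude impurities, although no change still allows sparse coverage.

If haze and unchanged tension accompany the unending rise, I will report probable sedimentation with no evidence of spontaneous adsorption, and give no formation rate. This reasoning rests on indirect evidence from one silica/octanol system, with the presaturation effect inferred from settling, so my own vessels must set the cutoff.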